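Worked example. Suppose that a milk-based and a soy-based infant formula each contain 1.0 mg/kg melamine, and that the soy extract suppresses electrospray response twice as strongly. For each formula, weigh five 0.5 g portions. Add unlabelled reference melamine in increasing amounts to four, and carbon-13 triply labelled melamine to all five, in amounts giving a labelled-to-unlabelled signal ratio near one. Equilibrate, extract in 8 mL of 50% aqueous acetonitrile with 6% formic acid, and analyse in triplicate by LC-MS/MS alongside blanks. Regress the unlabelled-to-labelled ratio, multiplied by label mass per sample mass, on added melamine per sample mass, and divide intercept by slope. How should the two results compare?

The main thing to consider is whether the stronger suppression in soy survives into the quantity you regress. Carbon-13 melamine co-elutes with native melamine and ionises in essentially the same way, so halving one signal halves the other and leaves their ratio intact. To bias the result, the two would have to meet different matrix components in the source, which can happen with a deuterated standard that shifts in retention but is negligible with carbon-13. Once the spikes have equilibrated with this small, extractable molecule, recovery losses cancel too.

You might also wonder whether varying the amount of label between portions flattens the line, since every measured ratio is near one. Multiplying by label mass per sample mass restores that information. The plotted quantity becomes a constant times the sum of native and added melamine concentrations, with the constant covering the label's purity and relative response. The intercept is that constant times the native concentration, and the slope is the constant alone, so it cancels on division.

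Isotopic overlap could bend the line if either compound contributed appreciably to the other's channel. With a three-mass-unit separation, the natural contribution is far below one percent, and a normally enriched standard adds little unlabelled material. At ratios near one, neither is large enough to matter.

Both formulas should therefore give 1.0 mg/kg within measurement uncertainty, with essentially the same slope and intercept. Each portion holds 0.5 µg of native melamine, or roughly 60 ng/mL in the extract, which is comfortably measurable by LC-MS/MS. The soy peaks will be about half as large and may give slightly poorer precision, but the calculated concentration should not be lower.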